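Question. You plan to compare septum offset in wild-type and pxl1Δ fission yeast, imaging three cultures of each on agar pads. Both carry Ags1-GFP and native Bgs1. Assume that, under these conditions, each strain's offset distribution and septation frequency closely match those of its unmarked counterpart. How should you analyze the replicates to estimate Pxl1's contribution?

Model answer. A fusion is standing in for a native protein, and an appendage can change what its carrier does. A reporter on the wrong end of a bacterial protein, for example, can block its delivery into host cells, possibly by masking a signal. In this yeast, GFP-Bgs1 partly suppresses pxl1Δ ring sliding and septation defects, making Pxl1 seem less important.

Such bias requires marked and unmarked cells to differ in the measured trait. Here they agree in both genotypes, including the mutant, where any rescue would show.

The ordinary analysis therefore applies. Find each culture's fraction of septa over 10% of cell length off center, treat cultures as replicates, and report mutant minus wild type with a confidence interval, uncorrected.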